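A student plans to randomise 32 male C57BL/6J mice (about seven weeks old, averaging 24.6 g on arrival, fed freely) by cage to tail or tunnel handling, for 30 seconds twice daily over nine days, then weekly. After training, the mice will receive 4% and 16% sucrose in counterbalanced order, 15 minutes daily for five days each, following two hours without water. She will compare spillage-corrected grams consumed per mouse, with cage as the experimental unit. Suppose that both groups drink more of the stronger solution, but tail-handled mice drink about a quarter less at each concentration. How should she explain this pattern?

Let's take the mouse's place. Twice a day we are either caught by the tail, much as a predator might catch us, or lifted in a sheltering tunnel. After nine days, the tail-handled among us are warier, and later pickups keep that experience fresh. On test days we lose water for two hours, which leaves both groups only mildly thirsty, and then meet a spout we know from training. The handling effect should still be present while we drink.

Could we simply be smaller and need less? If intake scaled directly with mass, tail-handled mice would have to be a quarter lighter, roughly 6 g at the arrival weight, and more if intake followed metabolic scaling. We are randomised, freely fed mice of one strain, sex and age, so brief handling would plausibly separate us by a gram or so at most. That accounts for only a few percent of intake. Weights taken at testing can confirm it, but raw grams are a reasonable measure here.

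Now consider our 15 minutes at the spout. We might stop sooner because the sweetness is less rewarding, or lose drinking time because we are still watchful after being handled. Familiarity and five days at each concentration make novelty an unlikely explanation, though some vigilance could persist. Either route is a real effect of handling, but the bottle cannot tell us how much comes from liking and how much from willingness to drink. Our greater intake at 16% shows that we still detect and respond to the stronger reward.

She should explain the pattern as tail handling reducing responsiveness to sucrose reward relative to tunnel handling, consistent with a stress-related, anhedonia-like state, with sensitivity to concentration preserved. Body size is very unlikely to explain it. To claim specifically that the mice enjoy sucrose less, she should add lick-cluster measurements.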